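How much protein have bacteria injected into a cell? One test digests everything outside and measures what remains. But bacteria that the cell has swallowed also escape digestion, so greater swallowing may masquerade as greater injection.

Biochemists meet a similar ambiguity when an additive increases unbound DNA on a gel. Some may come from prevented clumping, which exaggerates how much a protein's grip has weakened. Each measurement collects more than its name admits.

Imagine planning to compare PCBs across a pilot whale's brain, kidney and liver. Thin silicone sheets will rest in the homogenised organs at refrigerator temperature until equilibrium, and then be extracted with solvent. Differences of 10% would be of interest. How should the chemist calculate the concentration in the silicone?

Solvent is just as undiscriminating. It recovers PCBs from the silicone, the counterpart of injected protein or released DNA, and also from fat that the sheet has absorbed. Crediting it all to silicone inflates the results and could invent an organ difference.

Surprisingly, fattier organs need not donate more fat. The little evidence available puts a sheet's gain near 0.3% in brain and 0.6% in leaner kidney, and twofold differences or more should be expected. The chemist should weigh every sheet on a microbalance, before exposure and after wiping, rinsing and drying. Multiply its fractional gain by the compound's lipid/silicone partition coefficient, roughly 23 if unknown, and add one. Dividing that sheet's apparent concentration by this number gives the corrected value.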